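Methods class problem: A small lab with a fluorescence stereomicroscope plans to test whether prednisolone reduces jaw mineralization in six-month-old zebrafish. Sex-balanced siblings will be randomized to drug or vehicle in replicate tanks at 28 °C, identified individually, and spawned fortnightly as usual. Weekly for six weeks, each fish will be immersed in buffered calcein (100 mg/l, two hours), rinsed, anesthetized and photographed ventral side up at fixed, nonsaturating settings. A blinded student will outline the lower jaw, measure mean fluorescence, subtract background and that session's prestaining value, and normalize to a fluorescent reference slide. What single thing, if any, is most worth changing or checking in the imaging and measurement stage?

We want the number from our outline to represent calcein newly bound to jaw bone, so let's ask what else could move it. Lamp drift is handled by the reference slide, clipping by the nonsaturating settings, and observer bias by blinding. Calcein persists in bone, but subtracting each session's prestaining value removes the earlier label along with autofluorescence. Repeated anesthesia and spawning could affect calcium balance, but both groups get the same handling.

That leaves anything inside the outline that takes up dye during the bath and isn't bone. We are looking at six-month-old adults, whose jaws lie beneath skin, and a stereomicroscope adds together light from every depth. Ordinary skin should largely rinse clean. However, adult zebrafish carry keratinized breeding tubercles on the lower jaw, right where our ventral view is aimed. As I recall, their caps stain with calcein, and that recollection is what our decision turns on.

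Would our corrections remove such a signal? Fresh tubercle staining is absent from the prestaining image, and a background region elsewhere contains no tubercles, so it survives both subtractions. Balancing the sexes spreads baseline differences evenly, but cannot cancel an effect of treatment. Tubercles are hormone-responsive epidermal structures that are shed and renewed, and a glucocorticoid could plausibly change their size or turnover. We could then see a dimmer jaw with unchanged bone, reproducibly across tanks.

So the thing most worth checking is whether the fluorescence we outline actually comes from bone. Before starting, we should stain a few spare fish of each sex and examine them at high magnification from below and from the side, looking for bright surface cones or rows. If we find them, we should define a region of bone clear of tubercles and use it throughout. With the whole-jaw outline unchecked, we run a real risk of reporting a skin effect as reduced mineralization.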